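A mouse caged alone from the day before it watches others receive tones and shocks later freezes less, during its own training, than one left with companions. The reason is unknown. The general point is that a uniform test cannot cancel what an organism experienced beforehand.

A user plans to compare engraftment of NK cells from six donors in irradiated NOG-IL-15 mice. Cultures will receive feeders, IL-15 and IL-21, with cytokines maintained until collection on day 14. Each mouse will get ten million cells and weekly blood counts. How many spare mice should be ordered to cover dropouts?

Spares compensate for random losses, but these cells, like the lone mouse, bring their recent past into the experiment. Still activated from culture, they can cause acute weight loss, drastically so with some donors. Dropouts would cluster in those groups, and extra animals would not remove the bias.

We recommend changing the preparation before fixing numbers. Whereas the mouse needs its usual conditions preserved, NK cells can benefit from a break. Wash on day 12 and culture all donors without cytokines until injection, which can prevent the loss without lowering engraftment. Give 0.9 Gy on day 10. Outcomes vary among laboratories, so pilot each donor with irradiation-only controls, weigh daily, and base your order on that pilot.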